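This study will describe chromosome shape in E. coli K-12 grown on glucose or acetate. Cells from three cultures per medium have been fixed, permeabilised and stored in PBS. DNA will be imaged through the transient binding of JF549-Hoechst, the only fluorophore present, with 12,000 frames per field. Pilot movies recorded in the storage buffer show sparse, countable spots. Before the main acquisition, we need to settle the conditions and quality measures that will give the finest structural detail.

Acquisition will use freshly prepared 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl, brought to pH 8.0 last. Although these probes require no photoswitching, retaining PBS would sacrifice photons and therefore precision. The thiol is not expected to shorten binding events appreciably. Because support for this recipe is limited to fixed E. coli and does not isolate MEA's contribution, we will verify it by imaging one field in both buffers at unchanged settings, with three washes between. Photons per frame, nearest-neighbour precision and event durations will be compared on unmerged data.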